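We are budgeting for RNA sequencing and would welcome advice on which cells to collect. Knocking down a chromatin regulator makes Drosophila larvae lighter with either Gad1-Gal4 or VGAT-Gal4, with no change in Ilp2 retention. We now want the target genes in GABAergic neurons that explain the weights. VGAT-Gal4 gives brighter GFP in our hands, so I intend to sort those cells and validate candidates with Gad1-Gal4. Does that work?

Locate the effect before sequencing, or you could discover targets in one population and test them in another. These larval patterns differ, both contain GABA-negative neurons, and only VGAT-Gal4 includes insulin-producing cells, which remain suspects despite normal Ilp2 retention. Weigh Ilp2-Gal4 knockdowns first. Alongside them, compare VGAT-Gal4 knockdowns and matched controls with and without Ilp2-LexA plus LexAop-Gal80, confirming GFP loss in those cells. If weight recovers even partly, sequence insulin-producing cells and Gad1-Gal4 cells separately. Otherwise, sort and validate with one driver, and label the libraries accordingly.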